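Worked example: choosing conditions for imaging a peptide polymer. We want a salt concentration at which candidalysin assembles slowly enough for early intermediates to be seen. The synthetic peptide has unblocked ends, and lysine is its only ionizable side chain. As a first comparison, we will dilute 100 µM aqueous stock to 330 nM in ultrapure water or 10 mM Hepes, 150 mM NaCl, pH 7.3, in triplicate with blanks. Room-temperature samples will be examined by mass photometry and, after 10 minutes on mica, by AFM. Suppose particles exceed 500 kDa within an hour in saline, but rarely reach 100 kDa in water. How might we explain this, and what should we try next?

I picture a candidalysin molecule leaving the stock with three lysines and roughly three net positive charges. In water, it feels its neighbours' repulsion over tens of nanometres or more. In saline, that range collapses to about 0.8 nm, so its hydrophobic surfaces can meet and stick.

I wonder whether it is responding to pH instead, since ultrapure water sits near 5.5–6. However, its lysines and carboxyl terminus stay charged in both solutions. Only the amino terminus changes, probably losing a fraction of a charge, which is modest beside the change in screening.

Next it meets tube walls, glass and mica. Adsorption could deplete it, especially in water, while ten minutes on mica could concentrate it and allow further growth. I would therefore trust mass photometry for timing and AFM for shape. At about 3.3 kDa, it stays invisible to photometry until roughly ten or more copies assemble, so few large particles need not mean only monomers.

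My likeliest explanation is that salt screens repulsion and permits polymerization. I would next hold 10 mM Hepes at pH 7.3 and try 0, 10, 30, 75 and 150 mM NaCl in low-binding tubes, sampling from 2 to 60 minutes. Adding salt to an aged water sample would confirm that competent peptide remains. I would image where growth takes tens of minutes.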